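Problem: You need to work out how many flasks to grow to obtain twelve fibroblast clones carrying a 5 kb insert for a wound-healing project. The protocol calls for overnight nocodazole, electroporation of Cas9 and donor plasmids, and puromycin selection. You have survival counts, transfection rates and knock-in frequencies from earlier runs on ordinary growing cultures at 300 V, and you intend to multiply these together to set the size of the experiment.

Survival counts from untreated fibroblasts do not carry over to nocodazole-arrested ones, which tolerate pulses far less well. At an unchanged 300 V most may die, leaving you well short of clones.

Remedy:

1. Arrest for 15 hours at 0.7 µg/ml. Expect good survival near 250 V, with two 10 ms pulses in a 4 mm cuvette, but test about 75%, 85% and 100% of your usual voltage.
2. Divide next-day live counts by those of an equally seeded, arrested, unpulsed control. Keep the setting giving the most live transfected cells.
3. Measure correct clones per input cell at that setting, sequencing both junctions. Divide twelve by this yield to get the cells required, then add a margin.

Budget for only a slight benefit from arrest. Giving untreated cells 70 µg/ml nocodazole in the cuvette at the usual voltage, then plating without drug, may instead roughly quadruple apparent knock-in. Support is limited to one reporter system and labs disagree, so check against matched DMSO before growing fewer flasks.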